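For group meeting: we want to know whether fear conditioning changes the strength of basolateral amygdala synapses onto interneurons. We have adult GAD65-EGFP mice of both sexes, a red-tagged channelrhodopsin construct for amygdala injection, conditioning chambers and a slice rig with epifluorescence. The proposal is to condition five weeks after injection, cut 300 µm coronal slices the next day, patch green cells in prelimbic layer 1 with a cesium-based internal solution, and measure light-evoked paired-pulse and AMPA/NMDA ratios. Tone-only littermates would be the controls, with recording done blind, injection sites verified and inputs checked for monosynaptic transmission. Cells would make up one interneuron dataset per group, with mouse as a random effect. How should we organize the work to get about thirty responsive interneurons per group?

Thirty responsive cells is probably ten mice per group at three cells each, but we need those cells to be comparable. Uneven opsin expression is a modest worry, since littermates share the same five weeks and both ratios are normalized within a cell. Polysynaptic contamination and experimenter bias are already covered. Tone-only mice also miss the shock, so we would be measuring the effect of the whole conditioning experience, which is acceptable for this first question.

The harder issue is whether a responsive green cell means the same thing in both groups. Layer 1 contains neurogliaform cells with dense local axons and other interneurons with sparser, often descending axons, and GAD65-EGFP is unlikely to separate them. They may differ in baseline ratios and in plasticity. If conditioning brings one type above our response threshold, the pooled ratio could move simply because we sampled a different mixture. Opposite changes in two types could also cancel. Treating mouse as a random effect fixes neither problem.

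Could we sort them afterward by firing pattern? Cesium blocks the potassium channels that shape late spiking, so that information would be lost, yet we want cesium for clamping NMDA currents at positive potentials. Anatomy survives it. We cannot say that the types will diverge, but without fills we would have little way to find out.

We will keep the design and add biocytin to the internal solution, classifying every patched cell blind as neurogliaform or other by its axon, including those that fail to respond. Response rates and both ratios will then be analyzed with cell type and its interaction with conditioning in the model. Injecting about twelve mice per group in staggered, sex-balanced littermate pairs should cover missed injections and yield thirty responders, though lost fills may leave the rarer type's result provisional.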